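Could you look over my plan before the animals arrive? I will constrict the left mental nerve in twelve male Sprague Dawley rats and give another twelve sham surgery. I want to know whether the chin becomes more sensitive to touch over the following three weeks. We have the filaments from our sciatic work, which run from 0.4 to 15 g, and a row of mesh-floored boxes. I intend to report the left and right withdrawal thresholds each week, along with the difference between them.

Get filaments reaching 40 g first. Rats investigate anything nearing their faces, so spend about 12 days teaching them to rear and eat biscuit continuously from your fingers, which exposes the chin. Thresholds during feeding average about 16–32 g, so your present set would cut off many readings.

Take three baselines per side, then compare each side with its own baseline and with shams. The right threshold may roughly double after surgery while the left stays put. Your planned subtraction would make that look like hypersensitivity, so look for a fall on the left itself.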